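Fluorescent streptavidin lights up a larval zebrafish's liver by binding its biotin. Livers overproducing the protein UHRF1 lose this staining with age, probably as their cells lose specialised functions, and can be scored as missing. A readout that depends on cell health shortchanges the sicker group.

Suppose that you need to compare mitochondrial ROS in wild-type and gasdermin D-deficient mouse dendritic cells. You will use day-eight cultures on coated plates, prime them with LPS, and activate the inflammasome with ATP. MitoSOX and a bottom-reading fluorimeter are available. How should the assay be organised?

This comparison also pairs a vulnerable group with a resistant one, so signal lost through injury could pass for a weaker response. Wild-type cells, like the affected livers, may go undetected, hiding higher ROS. Because they rupture, relabelling cannot recover them. Glycine suppresses rupture while gasdermin pores remain open, although this assay's support comes from infected macrophages and protection needs checking here.

1. Prepare each genotype, stimulated and unstimulated, with and without 5 mM glycine.
2. Add glycine an hour before ATP and retain it in all later solutions.
3. Before staining, confirm that glycine equalises lactate dehydrogenase release between genotypes. Otherwise, shorten or weaken stimulation.
4. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read.
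5. Normalise blank-corrected readings to matching unstimulated wells, and test whether glycine reveals higher wild-type signal.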